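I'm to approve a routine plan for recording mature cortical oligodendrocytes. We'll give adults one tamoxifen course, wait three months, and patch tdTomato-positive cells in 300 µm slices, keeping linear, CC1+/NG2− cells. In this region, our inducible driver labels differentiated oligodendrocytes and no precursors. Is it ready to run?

I'm trusting labels to define a population, and labels can reach further than advertised. The cortical driver Rbp4:Cre, for example, also acts in liver, possibly confounding behavioural results. My unwanted group would be premyelinating cells, which share this electrical and staining profile. In NG2-CreERT2;GCaMP3 mice, labelled precursors keep producing them while mature cells fade from view, so they dominate such recordings.

That requires a continuing supply of newly differentiating, labelled cells. We have none, since our precursors are unlabelled. Any cell caught in that brief stage during dosing will have matured or died long before we slice. I'll approve the plan unchanged and describe the cells as mature oligodendrocytes.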